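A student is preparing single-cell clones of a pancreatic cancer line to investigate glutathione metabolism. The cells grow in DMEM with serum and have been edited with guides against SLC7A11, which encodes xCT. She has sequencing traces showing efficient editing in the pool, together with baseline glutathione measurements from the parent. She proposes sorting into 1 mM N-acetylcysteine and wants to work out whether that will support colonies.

The right supplement follows from where the pathway is interrupted.

1. A colony appears only if one cell and its descendants survive many divisions, so the medium must continuously cover the missing function.
2. xCT imports cystine, which is reduced to cysteine. GCLC joins cysteine to glutamate, beginning glutathione synthesis.
3. If GCLC is absent, additional cysteine cannot restore synthesis. Such pancreatic cells die largely by apoptosis, and the working cloning medium contains fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol.
4. Here the edit is in SLC7A11, leaving GCLC intact. These cells run short of cysteine and die by ferroptosis.
5. N-acetylcysteine supplies cysteine without xCT, so it bypasses precisely the step that was lost.

She should therefore use **1 mM N-acetylcysteine** as proposed, from sorting through routine culture, and confirm clones by sequencing and immunoblotting. The GCLC recipe does not apply.

Because laboratories report differing outcomes in this pathway, she should withdraw the supplement from spare wells. BODIPY C11 oxidation should rise and viability should fall, while supplemented wells stay healthy.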